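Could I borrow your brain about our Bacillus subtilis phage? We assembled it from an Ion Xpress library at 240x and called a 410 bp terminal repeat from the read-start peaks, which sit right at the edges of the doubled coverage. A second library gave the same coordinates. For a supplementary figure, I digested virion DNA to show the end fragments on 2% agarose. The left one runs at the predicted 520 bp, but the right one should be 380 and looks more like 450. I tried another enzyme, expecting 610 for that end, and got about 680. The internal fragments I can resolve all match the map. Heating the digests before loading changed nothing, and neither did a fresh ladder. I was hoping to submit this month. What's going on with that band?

My best bet is that the band is right and your repeat is nearer 480 bp. Read-start peaks mark where library fragments end, which in Ion Xpress libraries can be roughly 75 bp inside one terminus even when the other is exact. If terminal DNA is underrepresented, the peak and coverage step move inward together, and a second library made the same way can repeat the error. Your left fragment would still match because those bases are already in the map there, labelled as unique sequence.

The deciding experiment is run-off Sanger sequencing of both ends directly on virion DNA. Use outward-facing primers in unique sequence about 100 bp inside each repeat's inner boundary, allowing for the longer repeat, since a primer within it binds twice and the signal only halves at the end. Start with about 1 µg per reaction and tell the facility it is phage genomic DNA. The right trace should run about 70 bases beyond the prediction, matching the sequence just after your called left repeat. Disregard a single extra A at the drop-off, which the polymerase adds, then recalculate the repeat length. Until then, treat 410 bp as a likely minimum.

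Meanwhile, rule out two other causes:

1. The right repeat copy was built incorrectly in the file. Align the first and last 410 bp, which should be identical, and inspect the join to unique sequence. If it was truncated or misjoined when the contig was reopened, rebuild it and rerun the virtual digest.

2. The assembly dropped sequence near that join, perhaps by collapsing a short tandem repeat. Look for clipped reads or a local coverage bump, then PCR across the join and Sanger sequence the product.

Also, if the 520 and 380 come from one enzyme, check your figure labels: a 380 bp end fragment puts the site inside the repeat, so the left copy would be cut too, giving a 30 bp end fragment. The 520 may be its neighbour.

If the traces are weak, gel-purify the 680 bp fragment, blunt it, clone it and sequence several clones. Should the sequence match your map after all, rerun the digest with less DNA and post-stain, since in-gel dyes can distort migration. Submitting this month still looks realistic.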